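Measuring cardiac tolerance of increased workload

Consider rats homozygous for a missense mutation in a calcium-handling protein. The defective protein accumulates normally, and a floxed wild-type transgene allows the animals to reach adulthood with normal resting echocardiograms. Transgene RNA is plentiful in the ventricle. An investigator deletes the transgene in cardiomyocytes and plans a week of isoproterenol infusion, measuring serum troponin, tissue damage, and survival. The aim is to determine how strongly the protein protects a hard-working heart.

Rescue is established only for the conditions under which it was tested. A resting heart may manage on a fraction of the activity that a stimulated heart needs. Moreover, plentiful RNA may add little protein, and that protein may have to compete with the defective form. Cre-negative homozygotes should therefore be regarded as possible hypomorphs, meaning animals with partial function. Using them as the sole reference can conceal much of the protein's benefit.

The appropriate default is a Cre-negative littermate carrying both the transgene and one endogenous wild-type allele. Breed heterozygous and homozygous carriers with and without Cre, and analyze the four groups separately. Measure ventricular protein against rats lacking the transgene, then pilot the whole infusion with close monitoring and humane endpoints. Partial rescue can delay damage, so agreement on the first day is insufficient. Place the main collection before any group declines.

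Transgenes differ, and no general expression level assures protection. Rescued homozygotes qualify as controls only when their functional responses, injury, and survival equal those of heterozygotes under the intended infusion.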